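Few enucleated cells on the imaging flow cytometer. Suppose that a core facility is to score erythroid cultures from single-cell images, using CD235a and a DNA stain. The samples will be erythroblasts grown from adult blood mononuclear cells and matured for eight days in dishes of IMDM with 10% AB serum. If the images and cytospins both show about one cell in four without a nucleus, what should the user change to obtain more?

Look first at the basal medium. One in four is typical of IMDM at this stage, and agreement with cytospins gives no reason to redraw image masks. Changing only serum lots or donors leaves the base unexamined. Human plasma-like medium (HPLM) gives more cells and roughly twice that enucleated fraction on day 8.

To check, plate one batch in both bases with identical supplements, density and feeds. Score CD235a-positive, DRAQ5-negative cells using one analysis template. Count each culture, excluding extruded nuclei below 7 µm, and multiply count by enucleated fraction.

If both cultures do poorly, examine the cells and supplements. If the user can harvest later, compare yields on that day too, because it remains unsettled whether IMDM catches up. If it does, HPLM only saves time.

If HPLM yields more on the required day, repeat with other donors and change over. Use it with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, and renew the medium on days 3 and 6.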